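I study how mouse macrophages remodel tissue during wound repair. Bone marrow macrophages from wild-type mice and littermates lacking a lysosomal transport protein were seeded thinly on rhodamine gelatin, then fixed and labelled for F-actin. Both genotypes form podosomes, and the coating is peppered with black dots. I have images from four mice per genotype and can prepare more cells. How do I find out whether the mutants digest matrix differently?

Treat the dots beneath macrophages and the dots between them as separate measurements. Podosomes digest where they touch, but protease released on vesicles can work at a distance. A transport defect could alter that second route far more. Scoring podosome sites alone would overlook it, and total digestion per macrophage would understate it.

Begin by confirming that the genotypes had matching densities and times on gelatin, since the distant score is not corrected for how many cells were secreting. Set aside crowded preparations.

Make a mask by thresholding F-actin and filling its holes. With filenames coded, count dots and assign each to the mask or the surrounding space, noting which covered dots coincide with actin cores. Any automatic counter needs a single threshold and size cutoff, checked by hand for loss of small dots. For each mouse, calculate:

- The percentage degrading is 100 × macrophages covering dots ÷ all macrophages.
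- Local digestion is covered dots ÷ degrading macrophages.
- Remote digestion is uncovered dots ÷ (field area − mask area).

Use degraded area within each zone if dots run together, and compare at least three independent preparations. Incubate a coverslip with no cells to estimate coating defects. Bare patches among macrophages cannot serve as this blank. If remote counts are no higher than the blank, the first two scores will do.

Macrophages also crawl away from their holes, and fixed pictures cannot distinguish overlapping trails from secretion. Record both genotypes on your rhodamine gelatin at 10-minute intervals for 16 hours, because speed depends on the surface. Similar speeds argue against extra travel, without excluding more footprints from more active cells.

The supporting evidence comes from melanoma, so test secretion directly in macrophages. Analyse serum-free conditioned medium by zymography and immunoblot, loading by cell number. Seek your suspected protease with CD63 in remote dots and vesicle pellets. Finally, knock it down and recalculate all three scores.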